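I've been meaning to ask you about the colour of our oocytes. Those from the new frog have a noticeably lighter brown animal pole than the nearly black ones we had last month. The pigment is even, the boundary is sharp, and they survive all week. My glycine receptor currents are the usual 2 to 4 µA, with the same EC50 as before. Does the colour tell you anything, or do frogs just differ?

Frogs just differ, and yours sound perfectly healthy. The shade reflects how much melanin that female lays down in her oocytes, and anything from light brown to nearly black is normal. With even pigment, a sharp boundary, good survival and unchanged currents and EC50, you have no reason to adjust anything.

Colour is only a warning when it changes within a batch:

- Mottling, white patches or a boundary that becomes blurred usually mean the cells are deteriorating.
- A new, distinct white spot at the animal pole suggests maturation, so leave those cells out.

Carry on, and pool the results with last month's, recording the donor as usual. It's worth noting her colour in the frog log so that nobody discards a good batch for looking pale.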